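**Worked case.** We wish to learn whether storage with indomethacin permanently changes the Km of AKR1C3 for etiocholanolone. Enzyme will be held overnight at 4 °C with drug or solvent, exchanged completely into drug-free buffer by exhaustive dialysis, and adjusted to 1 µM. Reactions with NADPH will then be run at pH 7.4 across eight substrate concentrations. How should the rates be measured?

**Solution.** The convenient readout, NADPH fluorescence, is indirect, and a treatment that alters a reporter can masquerade as altering the reaction. Indomethacin dims NADPH, and in IC50 measurements on this slow reaction, blanks can fade faster than inhibited samples. The resulting negative rates survive recalibration, so that job requires stopped reactions and product measurement by GC-MS.

Such interference requires drug in the solution being read. Here dialysis removes it beforehand, leaving two ordinary Km determinations, for which fluorescence works well. Prewarm to 37 °C, start with substrate and follow NADPH fluorescence. Subtract the usual enzyme-free blanks, fit the initial rates to the Michaelis–Menten equation, and compare the two constants.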